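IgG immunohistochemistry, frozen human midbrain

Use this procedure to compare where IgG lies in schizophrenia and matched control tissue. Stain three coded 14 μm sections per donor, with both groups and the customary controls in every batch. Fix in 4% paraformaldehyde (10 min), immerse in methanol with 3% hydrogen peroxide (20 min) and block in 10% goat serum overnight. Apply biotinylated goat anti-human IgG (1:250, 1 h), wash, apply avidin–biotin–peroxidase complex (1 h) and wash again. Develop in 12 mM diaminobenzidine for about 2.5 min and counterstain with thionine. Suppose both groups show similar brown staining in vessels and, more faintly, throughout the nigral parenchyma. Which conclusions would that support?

Faint, diffuse brown could also come from tissue peroxidase, endogenous biotin or sticking of the complex. However, the methanol–peroxide step quenches peroxidase, and all three would colour the customary control lacking anti-IgG, which runs in every batch. Staining above that control can therefore be read as IgG. Nigral neuromelanin is also brown, but it is granular, largely confined to neurons and equally visible in the control.

With those controls clean, the result supports IgG being present in vessels and, at lower levels, throughout the nigral parenchyma in both groups. Its distribution is similar in schizophrenia and control tissue, with no evident excess of parenchymal IgG in schizophrenia.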